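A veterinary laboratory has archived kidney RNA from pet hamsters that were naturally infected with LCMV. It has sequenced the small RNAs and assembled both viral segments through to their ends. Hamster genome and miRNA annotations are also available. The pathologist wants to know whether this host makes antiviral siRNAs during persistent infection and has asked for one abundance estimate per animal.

The telling detail is that LCMV is an arenavirus, whose RNAs can carry a non-templated G at the 5′ end. That base lets us separate two overlapping sources of reads.

Dicer cuts double-stranded RNA into pieces near 22 nt, and its likely products concentrate at the segment ends. Those ends also yield abundant fragments consisting of the extra G plus 19 templated nucleotides, probably from viral mRNAs and largely without Dicer. One more nucleotide puts such a fragment in the siRNA window. Therefore:

Viral 21–23-nt reads = Dicer products + G-bearing end fragments + other debris.

RISC purification retains the second term, while masking the ends sacrifices much of the first. We must instead identify reads by position and extra base together.

1. To preserve the G, align 18–32-nt reads locally to hamster plus virus. In STAR, require 16 matched bases, limit the mismatch fraction to 0.1, disable splicing, and set both length-scaled thresholds to zero. Count multimappers once, since the termini are similar.
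2. Accept up to three soft-clipped bases and add them back when measuring length.
3. List the dominant viral reads by position, strand, length and extra bases.
4. Flag those starting with the extra G at either end of either segment. It appears as a trailing C in reverse-strand records, and goes unclipped if your assembly contains it.
5. Let U and F be the unflagged and flagged 21–23-nt counts across both strands, and M the host miRNA count. Report 1,000,000 × U ÷ M beside 1,000,000 × (U + F) ÷ M.
6. Seek a peak near 22 nt on both strands. Tally 5′ positions modulo 22 per strand, across each segment and within its terminal 100 nt, checking that no single sequence explains the register. Compare Dicer-deficient material if available.

Without a peak, report only candidate siRNA-sized reads. The filter rests on limited evidence and may exclude true siRNAs, so use the paired values to judge its influence in hamsters.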